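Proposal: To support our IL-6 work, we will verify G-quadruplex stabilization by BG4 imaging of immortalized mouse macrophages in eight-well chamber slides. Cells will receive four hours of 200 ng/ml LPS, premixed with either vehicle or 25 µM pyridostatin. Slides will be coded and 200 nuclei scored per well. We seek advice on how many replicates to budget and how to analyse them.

Review: Replication depends on there being a difference to estimate, and both your groups share a strong stimulus. A shared treatment cancels out only if it leaves the drug's effect on the readout unchanged. With fleeting structures that depend on cellular activity, it may not.

In these cells, LPS given alongside or before pyridostatin can remove essentially the whole BG4 increase, for reasons still unsettled. Co-treatment nevertheless suppresses cytokines. Extra replicates would only sharpen an estimate near zero, and persuade you that an active ligand had missed its target.

Spend the slides first on vehicle versus 25 µM pyridostatin for four hours, both without LPS. Budget three independent experiments, adding the LPS pair only if chambers remain. Within each experiment, divide mean nuclear intensity with ligand alone by that with vehicle. Treat those three ratios as your replicates, and claim stabilization if they consistently exceed one.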